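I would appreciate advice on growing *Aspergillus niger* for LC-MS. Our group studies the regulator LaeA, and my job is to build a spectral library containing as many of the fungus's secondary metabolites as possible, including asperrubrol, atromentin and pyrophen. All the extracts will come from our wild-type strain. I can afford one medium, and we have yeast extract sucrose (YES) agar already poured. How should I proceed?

Inoculate the YES plates, because abundant, varied production is what a library needs. YES misleads when a laeA mutant is compared with its parent, since it lets compounds such as asperrubrol and atromentin form without the regulator. You are cataloging a wild type, so there is no mutant phenotype to conceal. Grow it for seven days at 25 °C in the dark, then extract three plugs per plate with ethyl acetate, dichloromethane and methanol. Dry the extracts, redissolve them in methanol and collect your spectra.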